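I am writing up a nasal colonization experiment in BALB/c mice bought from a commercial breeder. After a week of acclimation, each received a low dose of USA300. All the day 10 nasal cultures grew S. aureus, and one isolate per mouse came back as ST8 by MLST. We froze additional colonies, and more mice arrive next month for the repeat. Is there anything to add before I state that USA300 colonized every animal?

Type the frozen colonies first. Commercial mice can carry their own ST8 S. aureus, which may exclude USA300, so complete failure could produce your results.

Sequence the spa repeat region of several colonies per mouse alongside your stock. A different type points to another strain. Without baseline cultures, matches need confirmation by whole-genome comparison or a validated strain-specific marker. Count only mice with confirmed USA300, and until then report ST8 carriage of unconfirmed origin.

Next month, culture noses and feces before dosing, save any isolates, exclude carrier cages, and keep separately caged sham controls.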